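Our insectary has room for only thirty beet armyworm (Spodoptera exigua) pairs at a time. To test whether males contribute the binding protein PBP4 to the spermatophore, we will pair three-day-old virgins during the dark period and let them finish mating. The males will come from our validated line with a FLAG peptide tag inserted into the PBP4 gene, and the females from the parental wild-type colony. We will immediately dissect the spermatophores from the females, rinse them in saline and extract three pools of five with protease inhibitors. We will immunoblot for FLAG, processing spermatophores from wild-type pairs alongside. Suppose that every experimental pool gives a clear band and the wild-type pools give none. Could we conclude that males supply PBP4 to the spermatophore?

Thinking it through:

The tagged gene is carried only by the males, so the females cannot make FLAG-tagged PBP4, however much ordinary PBP4 they produce. Female fluid or tissue clinging to a spermatophore therefore cannot supply the tagged protein. Expression of the paternal allele in offspring is also excluded, because the spermatophores are removed immediately after mating, before any embryos develop.

An anti-FLAG antibody could recognise an unrelated moth protein, and a protein-rich spermatophore offers many candidates. However, the wild-type pairs provide the same material, processed alongside, with females from the same parental colony. A cross-reacting protein should appear in those pools too. A clear band in all three tagged pools and none in the controls makes that explanation very unlikely.

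The insertion might conceivably alter where PBP4 goes. But the line is validated, and a short peptide placed in the native gene leaves expression under its usual regulation. PBP4 already belongs to a family of secreted proteins, and there is no evident reason for the tag to switch it on in a new tissue or redirect it into the ejaculate. Stray protein from the male's antennae or scales is similarly unconvincing. The spermatophore forms inside the female from male secretions, is dissected from her and is rinsed, leaving little opportunity for external debris to give a clear band in every pool.

Three pools of five require fifteen successful matings, and matching controls would bring the total to thirty. Any failed matings would mean slightly smaller pools or a second round, without biasing the origin of the band. Pooling conceals variation between males, but the question is whether transfer occurs, and three independent positive pools answer that.

Yes, that result would support the conclusion, with high confidence, that males supply PBP4 to the spermatophore. The genetic label identifies which partner made the protein, and the wild-type pools establish that the signal depends on the tag. The experiment can go ahead as planned.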